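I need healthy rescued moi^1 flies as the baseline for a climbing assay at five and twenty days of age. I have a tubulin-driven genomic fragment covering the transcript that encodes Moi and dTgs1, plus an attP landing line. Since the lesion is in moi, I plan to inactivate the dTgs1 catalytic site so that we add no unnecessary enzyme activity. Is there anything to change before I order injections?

Moi and dTgs1 are translated from one message, and moi^1 leaves only about half the normal dTgs1. Inject the fragment with both coding sequences intact. Your inactive version can restore survival while leaving impaired flies, and a weak baseline masks impairment in experimental groups. Keep the tubulin promoter, which is known to rescue.

1. Run replicate dTgs1 westerns on control, mutant and rescued larvae before the mutants die. Calculate (dTgs1/loading control) divided by that ratio in controls, and look for recovery to about 1.
2. Count larval contractions, and score wing expansion in every emerging adult before choosing climbers.
3. Address your dosage concern by comparing zero, one and two copies in wild type, with matched landing-site controls.
4. Compare climbing with background-matched wild type at both ages. Support for this design is limited to one allele and does not extend to climbing, so this check is essential.

Save the catalytic mutant for asking which phenotypes depend on dTgs1 activity.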